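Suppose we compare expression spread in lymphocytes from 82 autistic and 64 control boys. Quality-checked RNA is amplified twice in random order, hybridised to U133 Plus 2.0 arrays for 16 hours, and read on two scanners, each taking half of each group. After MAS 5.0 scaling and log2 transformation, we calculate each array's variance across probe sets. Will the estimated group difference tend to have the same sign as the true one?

The quantity being compared is each array's variance on a log scale. MAS 5.0 scaling multiplies every signal on an array by one factor, which becomes an additive constant after log2 transformation and leaves that variance unchanged. A simple difference in brightness therefore disappears, but differences in background noise or saturation survive, and two scanners could well give different spreads for the same RNA.

For this to create a group difference, scanner use would have to be associated with diagnosis. Here each scanner reads 41 autistic and 32 control samples. If one adds a fixed amount to the variance, both group means rise by half that amount and their difference is untouched. If it multiplies the variance, the difference is rescaled by a positive factor and keeps its sign. Reversal would require a scanner to respond to the two groups in substantially different ways, which is implausible for similar RNA on identical arrays. The realistic cost is extra scatter within groups.

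The two rounds of amplification also deserve consideration. They favour the 3′ ends of transcripts and add noise to weak signals, which contribute considerably to the variance of log2 MAS 5.0 values. The measured spread is thus partly technical. However, the RNA is quality-checked and the order is random, so these effects should fall similarly on both groups. They may shrink or blur a real difference, but nothing described would systematically invert it.

The estimated difference should therefore tend to have the same sign as the true one. With these group sizes, its standard error is roughly 0.17 of the between-child standard deviation, so a difference of half a standard deviation would almost always have the correct sign, whereas a very small one could flip by chance. Including scanner as a term in the analysis would improve precision.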